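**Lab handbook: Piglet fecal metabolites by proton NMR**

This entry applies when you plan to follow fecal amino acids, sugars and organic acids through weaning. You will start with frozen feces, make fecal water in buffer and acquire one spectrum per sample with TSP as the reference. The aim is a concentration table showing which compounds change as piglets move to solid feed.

Plan on ultrafiltration. In rats and chickens, unfiltered fecal water and Bligh–Dyer extracts carry an uneven, broad background that gets integrated as metabolite. Macromolecules are a likely but unconfirmed cause. For piglets, treat it as something to check for.

1. **Overlay a few unfiltered spectra at equal scale over 1–5 ppm.** If all lie flat at zero and TSP is sharp, integrate normally. Sharp TSP alone is insufficient, since background can accompany it.
2. **Otherwise, split a few samples and filter one half as in steps 3 and 4.** Run both halves and a filtered buffer blank with identical settings. Background or broad TSP confined to the unfiltered halves means you should filter the whole study. Distorted filtrates or blanks mean you should first inspect phasing, water suppression and filters.
3. **Wash each 3 kDa filter ten times.** Use 500 μL water at 14,000 × g for 5 minutes per wash. This removes glycerol, which has peaks of its own.
4. **Filter 350 μL fecal water at 14,000 × g for 30 minutes at 4 °C.** Analyze the filtrate. This is the step that deals with the background.
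5. **Keep one preparation for all ages.** Mixing preparations could mimic a weaning effect. Avoid Bligh–Dyer extraction, which yields lower concentrations in rats and chickens.
6. **For absolute concentrations, spike aliquots before filtering.** Divide the measured increase by the added concentration to obtain recovery, since the filter may retain metabolites.

**Is this sure to work?** No. Filtration leaves little or no background in rat and chicken material, but step 2 must show whether it does so in yours. Even then, a clean baseline does not establish accurate concentrations. Unless your samples pass step 1, confirm the cleanup, filter them all and report recoveries beside any absolute values.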